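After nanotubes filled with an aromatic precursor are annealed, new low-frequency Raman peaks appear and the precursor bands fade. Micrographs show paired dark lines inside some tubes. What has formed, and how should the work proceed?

Most likely you have grown inner nanotubes, with the new peaks being their radial breathing modes. Encapsulated nanoribbons are the main alternative, since their edges also give paired lines. Annealing near or above 1000 °C favours tubes.

Tilt or follow individual examples in TEM at 80 kV or below. A tube keeps its width, about 0.34 nm inside the host wall, whereas a ribbon narrows or twists. Image fresh areas at low dose, because the beam itself can convert the filling.

Compare Raman spectra at two or three wavelengths with identically annealed empty tubes. Inner tubes typically appear around 250 to 400 cm⁻¹, while ribbons add edge bands around 1200 to 1400 cm⁻¹. Then run a temperature series, improving tube opening and filling if many hosts remain empty.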